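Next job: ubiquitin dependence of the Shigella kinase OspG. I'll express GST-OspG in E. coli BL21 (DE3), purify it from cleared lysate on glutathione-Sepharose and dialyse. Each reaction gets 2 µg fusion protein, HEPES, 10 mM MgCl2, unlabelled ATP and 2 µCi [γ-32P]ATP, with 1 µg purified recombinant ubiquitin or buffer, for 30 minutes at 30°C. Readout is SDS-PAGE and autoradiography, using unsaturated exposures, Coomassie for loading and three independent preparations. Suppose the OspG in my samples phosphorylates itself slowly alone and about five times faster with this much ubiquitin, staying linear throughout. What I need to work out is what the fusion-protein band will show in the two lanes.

Both lanes will show a radioactive band at roughly 50 kDa, faint with buffer and about five times stronger with ubiquitin. The Coomassie bands should be equal.

Incorporation stays linear for the 30 minutes, so a fivefold difference in rate gives a fivefold difference in accumulated label. Both reactions have the same ATP specific activity and amount of fusion protein, and unsaturated exposures preserve the ratio after background subtraction.

Could a contaminating kinase be labelling the fusion instead? It would have to survive affinity purification and label this protein at a rate comparable to OspG's own. E. coli has little serine/threonine kinase activity, and any carried over would be the same in both lanes, with no reason to respond to ubiquitin. Purified recombinant ubiquitin is also an unlikely source, so contamination should not appreciably alter the comparison.

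The added phosphate is unlikely to shift the band visibly. Expect a ratio near 5:1 across the three preparations, even if their absolute signals differ.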